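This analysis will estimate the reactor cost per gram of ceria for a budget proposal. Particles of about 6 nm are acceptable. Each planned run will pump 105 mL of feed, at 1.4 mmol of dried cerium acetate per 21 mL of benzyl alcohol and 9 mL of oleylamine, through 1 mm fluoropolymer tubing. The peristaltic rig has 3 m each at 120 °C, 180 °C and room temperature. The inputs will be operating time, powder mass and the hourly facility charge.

Run and cost the process with water as a second feed. Without it this ceria mixture clogs the reactor, so a single-feed estimate would price output that the rig cannot sustain. Boiling of the water does not stop it from keeping the line open.

Precursor at 2 mL/min will meet water at 1.5 mL/min in an unheated T-fitting. The outlet will be fixed in a shielded, vented receiver in a hood. The product will be washed three times with ethanol and cyclohexane, vacuum-dried at room temperature and weighed.

The oxide rate will be calculated as powder mass multiplied by the thermogravimetric residue fraction, divided by pumping time. This process gives about 1 g of powder an hour, of which about a fifth is water, organics and carbonate, so the provisional rate is 0.8 g of oxide an hour. The hourly charge divided by the measured oxide rate gives the running cost per gram, with setup charged separately.

Performance past about 200 mL of feed is not established, and longer runs would need deposit and product checks. The budget will therefore use 105 mL runs with water.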